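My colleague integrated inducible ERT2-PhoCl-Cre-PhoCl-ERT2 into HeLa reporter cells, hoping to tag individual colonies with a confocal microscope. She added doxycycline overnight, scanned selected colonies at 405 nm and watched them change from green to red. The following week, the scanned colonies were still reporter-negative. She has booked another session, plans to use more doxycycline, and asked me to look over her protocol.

I would check the reporter with constitutive Cre and, if it switches, rebuild the fusion before scanning again. The red signal shows that light reached PhoCl, but it does not show that Cre was released. Her layout needs two separations in the same molecule, and it can photoconvert without recombining in stable inducible cells. The explanation is not settled, so she should also check whether her Cre lacks its first residues.

The replacement should begin with full-length Cre, followed by one PhoCl and two ERT2 domains joined by about seven glycine and serine residues. A single cut then discards both anchors. She should keep the second ERT2, because one alone leaks badly.

Extra doxycycline would raise dark recombination with this replacement. She should select dim expressers before introducing the reporter, try 2-10 nM for 24 hours, and scan soon after washout. Five to six days later, she should compare lit and unlit induced cultures, subtracting untreated background from each, and keep the dose with the best ratio that tags enough colonies.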